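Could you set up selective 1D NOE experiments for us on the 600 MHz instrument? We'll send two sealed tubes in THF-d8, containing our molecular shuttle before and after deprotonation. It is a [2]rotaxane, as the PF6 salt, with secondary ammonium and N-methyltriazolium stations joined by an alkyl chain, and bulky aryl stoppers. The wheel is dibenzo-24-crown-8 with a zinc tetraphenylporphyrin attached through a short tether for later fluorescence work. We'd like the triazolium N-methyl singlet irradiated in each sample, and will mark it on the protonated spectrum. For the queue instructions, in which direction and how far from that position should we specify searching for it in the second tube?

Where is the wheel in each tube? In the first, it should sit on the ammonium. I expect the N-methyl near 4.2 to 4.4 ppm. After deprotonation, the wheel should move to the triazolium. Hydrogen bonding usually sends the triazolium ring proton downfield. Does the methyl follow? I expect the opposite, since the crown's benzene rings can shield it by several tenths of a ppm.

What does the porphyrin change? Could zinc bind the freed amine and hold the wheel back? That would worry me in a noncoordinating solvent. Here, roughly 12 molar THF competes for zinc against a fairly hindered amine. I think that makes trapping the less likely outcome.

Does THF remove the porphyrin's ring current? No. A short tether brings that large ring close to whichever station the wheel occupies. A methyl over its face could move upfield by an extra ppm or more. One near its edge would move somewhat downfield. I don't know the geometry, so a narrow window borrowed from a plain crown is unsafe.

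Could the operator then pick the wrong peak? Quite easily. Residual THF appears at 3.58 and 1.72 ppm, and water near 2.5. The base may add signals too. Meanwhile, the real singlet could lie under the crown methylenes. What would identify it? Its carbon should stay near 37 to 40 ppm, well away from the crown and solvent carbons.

Which side should the operator search, though? That depends on the first tube as much as the second. Can the porphyrin reach the methyl while the wheel sits on the ammonium? With a flexible chain, it can. Your mark could already be strongly shielded, and shuttling might take that shielding away.

Would the loss outweigh what the crown adds? Here I need what little has been measured on such compounds, because connectivity cannot decide it. It does outweigh it. With a porphyrin tethered to the wheel, deprotonation moves the N-methyl about 0.6 ppm downfield, so my first expectation holds only for plain crowns. The protonated dication is probably the more folded form, though that explanation is less secure than the shift.

What should the queue say? I would tell the operator to take an ordinary proton spectrum of the second tube, add 0.6 ppm to the marked value, and search about 0.3 ppm either side for a three-proton singlet. A quick edited HSQC should confirm its methyl carbon. The selective pulse then goes on that measured frequency.

What if the downfield position raises doubts about switching? Look at the triazolium ring proton. If it has moved about 1.5 ppm downfield, the wheel has arrived and the NOE experiment can go ahead.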